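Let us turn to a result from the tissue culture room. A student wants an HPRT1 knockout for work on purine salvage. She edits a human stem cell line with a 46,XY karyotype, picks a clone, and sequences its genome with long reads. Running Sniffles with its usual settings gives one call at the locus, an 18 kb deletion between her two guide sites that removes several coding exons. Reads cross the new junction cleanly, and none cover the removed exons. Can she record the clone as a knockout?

She can, and I want you to see why one call is enough. Suppose this were an autosomal gene with one heterozygous deletion reported. We would then have a second allele to account for. Sniffles puts candidates larger than 50 kb through a depth test, and a real deletion can fail it when coverage is uneven. We would leave that genotype open until we had examined depth across the region and tried looser settings.

But where is HPRT1? It is on the X chromosome, outside the pseudoautosomal regions, and her cells have one X. There is no second allele on which a larger deletion could be hiding. The only copy has lost coding exons, and the absence of reads over those exons is just what we expect.

So she follows the ordinary routine. She writes down the breakpoints, records a hemizygous deletion, and confirms loss of the protein or its activity as she would for any knockout. She has no need to retune the caller to answer her question.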